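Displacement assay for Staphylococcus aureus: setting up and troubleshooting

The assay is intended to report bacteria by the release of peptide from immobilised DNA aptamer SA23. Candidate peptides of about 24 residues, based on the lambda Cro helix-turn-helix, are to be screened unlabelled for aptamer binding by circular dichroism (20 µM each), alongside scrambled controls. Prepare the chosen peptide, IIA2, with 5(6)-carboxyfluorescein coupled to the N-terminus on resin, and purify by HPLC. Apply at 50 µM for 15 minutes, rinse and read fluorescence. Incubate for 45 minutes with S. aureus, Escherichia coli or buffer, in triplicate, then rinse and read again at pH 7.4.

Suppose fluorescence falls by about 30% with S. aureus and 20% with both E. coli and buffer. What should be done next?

Let's start with what the peptide experiences. It is loaded at 50 µM, rinsed, and then left for 45 minutes with no free peptide to replace any that dissociates. Some will leave regardless, which, with rinsing and bleaching, accounts for the 20% loss in buffer. E. coli adds nothing, so our candidate signal is the extra ten percentage points with S. aureus.

We chose the peptide unlabelled, so could fluorescein have spoiled its binding? The dye is bulky and negatively charged, and might weaken affinity. But to undermine the assay it would have to leave us measuring mostly peptide stuck to the support. A terminal label is usually tolerated, and signal that survives rinsing and responds selectively to S. aureus fits retained binding. Aptamer-free and scrambled-DNA spots will check that cheaply, and we have no reason to redesign the peptide now.

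Now let's follow the bacteria, which remain alive throughout the incubation. Any acidification won't dim the final reading, because we rinse and read at pH 7.4. However, S. aureus secretes nuclease and proteases, and cutting the aptamer or peptide would also release fluorescence selectively. Only about an eighth of the otherwise remaining signal needs to go, so this could matter if we carry over culture medium. Freshly washed cells in buffer without added calcium, which the nuclease needs, should contribute much less.

We should treat this as a modest, provisional displacement response and work on separating it from the background. We repeat with washed cells at matched densities, including the control spots and a cell-free filtrate from cells held for 45 minutes in assay buffer. The filtrate should behave like buffer; if it reproduces the extra loss, we must remove the secreted activity first. Then we pre-wash until the baseline settles, run a time course to find the largest gap from buffer, and titrate S. aureus to establish dose dependence and a detection limit.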